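Read a sugar-chain digest in a hurry and you may report fucose that isn't there. A peak resists one enzyme, then vanishes when you add fucosidase purified from kidney. Surely it contained fucose? It needn't have. A trace of another enzyme in the fucosidase probably removes a protective sugar and lets digestion proceed.

Immunologists have their own version. Medium from cells treated with alpha-1-antitrypsin can suppress an inflammatory signal, or do next to nothing, depending on the product. Purification probably decides whether a thiol on the protein is free. In both fields, the manufacturing route contributes activity that the name doesn't disclose.

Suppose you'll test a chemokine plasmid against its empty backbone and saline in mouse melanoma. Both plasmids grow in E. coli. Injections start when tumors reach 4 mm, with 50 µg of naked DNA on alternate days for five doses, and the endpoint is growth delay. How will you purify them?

Your reagent also comes out of living material, and its history goes into the syringe. The bacteria correspond to the kidney, and the immune system to the sugar chain that responds to a trace ingredient. Background activity would flatter your treatment against saline and could shrink its lead over the backbone.

You'd reach for an endotoxin-free anion-exchange kit, but empty vector made that way can slow tumors even below 0.1 EU/ml. On limited evidence, Triton X-114 extraction largely abolishes this, suggesting a contaminant the endotoxin assay misses.

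So follow the kit with extraction, treating both plasmids alike. Add 0.03 volumes of equilibrated detergent, chill for 15 minutes, warm to 37°C for ten, and spin at 400 × g for two minutes at room temperature. Keep the top layer. Complete three rounds and precipitate before you inject anything or blame the backbone's CpG motifs.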